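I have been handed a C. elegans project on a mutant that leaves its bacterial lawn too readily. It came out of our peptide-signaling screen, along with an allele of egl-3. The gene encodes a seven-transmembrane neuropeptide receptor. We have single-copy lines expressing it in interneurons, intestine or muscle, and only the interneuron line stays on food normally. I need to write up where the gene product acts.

Could this protein be working outside the cells that make it? I would worry with a convertase such as EGL-3, which sometimes rescues from tissues without detectable substrate, possibly by secretion. Labs' results on that are mixed, so I would have to check several tissues and confirm by tissue-specific removal.

But this gene encodes a membrane receptor, which stays with its cell, so the usual reading holds. I will make the routine check of promoter expression and write that the receptor acts in these interneurons to restore normal lawn behavior.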